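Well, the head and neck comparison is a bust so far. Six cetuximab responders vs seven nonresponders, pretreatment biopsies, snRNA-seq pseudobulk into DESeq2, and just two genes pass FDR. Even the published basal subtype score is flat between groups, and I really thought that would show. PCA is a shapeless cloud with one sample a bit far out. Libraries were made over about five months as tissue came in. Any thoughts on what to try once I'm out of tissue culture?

My best bet is that variable cell composition is diluting the signal, assuming you summed all nuclei. Head and neck biopsies differ greatly in stroma, immune cells and normal squamous epithelium, which itself expresses basal genes. Plot the basal score against malignant fraction first, then rebuild the pseudobulks from malignant nuclei, using inferred copy number to identify them. Aim for at least 100 per sample, and check that the signature genes are actually detected. Bulk-defined subtypes can be clearer in malignant nuclei alone, but not in every tumor type, so compare both versions of the score, against matched bulk if you have any.

Next comes technical drift over those five months. Color the PCA by preparation date, reagent lot, median UMIs and ambient RNA, and also by HPV status and site, which can mask a response effect. Add only the strongest one or two covariates to DESeq2. If date and response overlap completely, adjustment cannot separate them. Drop the outlying sample only for an independent QC failure, though running with and without it is informative.

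Then run preranked GSEA on the Wald statistic, using Hallmark sets and a few prespecified ones, such as EGFR ligands and partial EMT. Compare cell type proportions too, keeping the patient as the replicate.

Two hits is quite ordinary for six versus seven heterogeneous tumors, so nothing need be broken. If the malignant-only basal score stays flat, report the difference with its confidence interval and test your leading pathways in a public cetuximab-treated cohort.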